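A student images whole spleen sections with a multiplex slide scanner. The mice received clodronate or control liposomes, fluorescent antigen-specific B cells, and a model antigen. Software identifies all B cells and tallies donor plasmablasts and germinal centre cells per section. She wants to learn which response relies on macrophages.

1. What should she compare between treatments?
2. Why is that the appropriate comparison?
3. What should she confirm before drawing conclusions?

1. She should compare 100 × donor subset cells ÷ all B cells in the same section, plasmablasts included, whenever treatment lowers B cell numbers. She should report that overall decline separately.

2. Clodronate can cause deep, lasting B cell loss, so raw tallies may make every response look defective despite normal priming.

3. Evidence is scant and labs report differing outcomes, so she should confirm that unimmunized recipients have similar donor frequencies under both treatments. If donor numbers hold steady while host cells disappear, she should use counts.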